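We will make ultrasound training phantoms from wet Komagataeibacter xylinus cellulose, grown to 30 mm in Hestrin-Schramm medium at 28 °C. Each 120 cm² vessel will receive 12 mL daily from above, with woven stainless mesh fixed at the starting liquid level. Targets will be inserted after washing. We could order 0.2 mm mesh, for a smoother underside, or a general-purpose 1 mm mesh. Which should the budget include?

The proposal treats the mesh as a matter of finish, but it also has to restrain a growing material during repeated additions of liquid. A support that holds by interlocking does little unless the material gets inside it. Without that hold, a surface-grown layer can be displaced and covered, leaving the next growth to form apart from it.

On the finer mesh, your pellicle would only rest on the wires. The feed amounts to 1 mm daily, which can submerge an unattached pellicle and start another above it. You would risk getting loose sheets that shift under the probe and let the targets move, however smooth the bottom face.

Order the 1 mm mesh. Cellulose grows into openings of that size, anchoring the first pellicle, yet peels away with little loss. Don't go coarser for extra security, since 2 mm holds so tightly that more of the phantom stays behind. These sizes rest on limited, qualitative evidence, but it applies to your medium and temperature.

The methods should also state that the mesh is rigid and level, with the inoculated medium's meniscus right at it. Start the 12 mL feeds only when a pellicle has formed within the weave. If liquid gaps appear between layers, check the attachment first, and reduce the feed if medium continues to pool.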